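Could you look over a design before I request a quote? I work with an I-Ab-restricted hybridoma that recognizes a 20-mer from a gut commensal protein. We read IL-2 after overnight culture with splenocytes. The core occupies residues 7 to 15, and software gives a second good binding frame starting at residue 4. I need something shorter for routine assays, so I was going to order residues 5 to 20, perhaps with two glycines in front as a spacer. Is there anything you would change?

Your IL-2 curve arises from peptide lying in a groove that is open at both ends. A 20-mer can settle there in more than one frame, and your hybridoma reads only one of them. Residues ahead of that frame can also support the response, probably by stabilizing binding, although that explanation is unconfirmed. The same residue can thus be an anchor for one frame and a useful flank for another.

I would order residues 3 to 20, entirely native. Your proposed start is P-2, two positions before the core. It keeps the conserved backbone hydrogen bonds and removes the other frame's first anchor, but it could leave you needing several times more peptide and lower the plateau too. Expect glycines to recover only part of any loss.

Here is how I would proceed.

1. Take the start as the first core residue minus four, which gives 7 − 4 = 3, or P-4.
2. Keep residue 4 unless you specifically need a single register or find that removing it helps. A good prediction score, or even slow dissociation, does not prove that the second frame competes.
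3. Resist strengthening the core anchors, because tighter binding can come with much poorer recognition.
4. Obtain residues 1 to 20, 3 to 20, 4 to 20 and 5 to 20. Add your glycine design as a control for length versus side chains. Give all five the same terminal chemistry.
5. Run full dilution series side by side with the same cells, and repeat on separate days.
6. Fit response = baseline + (maximum − baseline) × dose / (EC50 + dose). Choose the shortest peptide that consistently retains the parent's EC50 and maximum.

If disrupting the second frame improves activity, suspect competition, which does affect some epitopes. My recommendation has a narrow basis, mostly one epitope on one allele, and the separate contributions of P-3 and P-4 are unknown. Your panel will show how much flank this epitope needs.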